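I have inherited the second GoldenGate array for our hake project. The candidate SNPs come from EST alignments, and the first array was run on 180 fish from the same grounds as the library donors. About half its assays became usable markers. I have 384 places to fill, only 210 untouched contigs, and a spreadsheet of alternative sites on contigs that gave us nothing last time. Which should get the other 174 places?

"Gave us nothing" covers two outcomes, and I need to separate them. If the assay failed, an oligo probably sat on an intron boundary or a variant, and moving elsewhere gives me a fresh chance. If it worked but every fish was the same homozygote, I should doubt the alignment, since the same misleading reads may underlie my alternative site.

So I will rank failed contigs alongside untouched ones, keeping clear of the old oligo positions. Monomorphic contigs go to the bottom, even with excellent design scores. I should budget roughly two assays per marker for the first two groups and three for the last.

I will also set aside likely paralogues, with heterozygosity above about 0.9, and favour sites with at least three minor-allele reads, preferably from different fish, accepting a tilt towards common alleles. Our pet genes get no exemption.

These expectations rest on little evidence. When the genotypes arrive, I will work out success and polymorphism rates by group, with binomial intervals, and see whether my ordering holds.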